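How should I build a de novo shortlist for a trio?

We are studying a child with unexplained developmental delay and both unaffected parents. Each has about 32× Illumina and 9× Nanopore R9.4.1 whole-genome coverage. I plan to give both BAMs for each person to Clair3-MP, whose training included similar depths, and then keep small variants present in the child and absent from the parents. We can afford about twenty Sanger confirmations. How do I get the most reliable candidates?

**Best answer**

Change the input before you filter anything: call all three people from Illumina alone. At your depths, including the Nanopore reads could give you around three times as many calling errors.

Your short reads already settle most sites. Nine noisy long reads add poorly supported candidates and contradictory indel alleles, particularly in homopolymers and short tandem repeats. Training on similar coverage does not ensure that the network will disregard them. A false call in the child or a missed call in a parent looks like a new mutation, and real ones are so rare that these mistakes could use up your Sanger budget.

Here is what I would do.

1. Confirm each person's aligned depth on each platform. Joint calling becomes the sensible choice if Illumina falls below about 15×. With Illumina near 30×, you would need about 30× Nanopore for a small overall gain, and indels would still be better without it.
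2. Test the decision, since labs have had mixed outcomes and these cutoffs are approximate. Downsample a truth sample that the models never saw to 32× and 9×, then make Illumina, Nanopore and joint callsets.
3. Get separate SNP and indel F1 scores for the whole genome, homopolymers, tandem repeats and duplications.
4. Taking the better single platform as baseline, calculate (1 − joint F1)/(1 − baseline F1). Stay with the baseline unless this is under one for the variants you need.
5. Call the family, and retain sites where the child is confidently heterozygous and both parents are well covered and confidently homozygous for the reference.
6. Rank these by rarity and predicted effect, and inspect the reads before ordering primers.

If you suspect a gene in a segmental duplication, deeper Nanopore sequencing could help substantially there. Don't count on that benefit at 9×.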